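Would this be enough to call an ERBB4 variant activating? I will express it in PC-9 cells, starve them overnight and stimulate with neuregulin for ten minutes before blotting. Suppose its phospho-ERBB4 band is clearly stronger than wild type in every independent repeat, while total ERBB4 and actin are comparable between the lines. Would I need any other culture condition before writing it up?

That would be enough. The weakness of a ten-minute stimulation is that some activating ERBB4 variants come out level with wild type. Such a tie has to be left undetermined and blotted again after prolonged deprivation.

In your scenario the variant is reproducibly above wild type at comparable expression, which is a sufficient positive, so there is no negative to follow up. Show the phospho, total and actin blots, give the phospho/total ratios across repeats, and report the variant as activating in PC-9 cells.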